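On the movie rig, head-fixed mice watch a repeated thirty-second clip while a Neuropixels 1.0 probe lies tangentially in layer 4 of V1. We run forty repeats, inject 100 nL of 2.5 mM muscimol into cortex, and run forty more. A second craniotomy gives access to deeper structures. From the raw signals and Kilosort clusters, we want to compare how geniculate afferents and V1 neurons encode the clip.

Expect afferents to slow sharply too, perhaps by 80%. Selecting only unaffected units would put real axons in the V1 group.

1. Keep low-amplitude and multiunit-tagged clusters, as axonal troughs are about half the somatic size.
2. Average up to 50,000 raw snippets per cluster across the probe, correct channel timing, and clip near 5 µV. This exposes the axonal signature, a short spike with a later peak spanning more than 1 ms and 10 channels.
3. Use only stretches where V1 has almost stopped firing, redosing if necessary, because spared neurons mimic afferents. Drop clusters that change shape.
4. Take each unit's after-to-before rate ratio. Provisionally accept those with the signature that stand well above their neighbors, roughly a fifth against a fiftieth. These are guides rather than cutoffs, so leave disagreements unresolved.
5. Finish with 100 nL of 100 µM tetrodotoxin in the dorsal lateral geniculate nucleus. True afferents should fall silent.

Results from other laboratories do not all agree, so use that final injection to check the approach on this rig.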